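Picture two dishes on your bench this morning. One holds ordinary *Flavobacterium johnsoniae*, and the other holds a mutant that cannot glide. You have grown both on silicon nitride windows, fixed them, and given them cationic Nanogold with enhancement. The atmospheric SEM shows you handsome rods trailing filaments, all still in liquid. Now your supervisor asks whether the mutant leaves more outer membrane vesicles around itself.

Don't count yet, because seeing the rods doesn't mean you can see vesicles. Something that tiny probably picks up too little gold, so both strains can look bare. You need metal in the lipid. Go to the hood and follow the gold with osmium plus ferricyanide for twenty minutes, thiocarbohydrazide for twenty, and osmium again for thirty. Then use uranyl acetate overnight in the cold and lead citrate for two minutes, washing after every reagent. We don't know what fraction still escapes us, so make sure purified vesicles appear before believing an empty field.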